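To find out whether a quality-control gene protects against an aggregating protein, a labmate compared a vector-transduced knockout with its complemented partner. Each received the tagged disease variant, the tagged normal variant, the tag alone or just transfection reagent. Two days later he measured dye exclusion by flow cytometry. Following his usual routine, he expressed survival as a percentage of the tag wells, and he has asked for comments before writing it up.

The analysis assumes that the tag costs both lines nothing, and he should test that first. A knockout may struggle with any overexpressed protein. Its tag wells then lose viability, and dividing by them makes it look healthier than it is, shrinking the apparent benefit of complementation.

I would ask for three revisions.

1. Divide the viable fraction for all three constructs by the same line's reagent-only fraction. Show the raw reagent values too, in case the reagent affects the lines differently.
2. Keep the present figure only if the tag comes out close to one in both lines. Otherwise, plot the three reagent-normalised values together. Earlier tolerance in the untransduced knockout does not validate this derivative.
3. Because reagent-only cells cannot be gated on the tag, confirm that the interpretation survives using the same gates for all wells.

If complementation relieves toxicity from the controls, the gene may buffer expression stress generally. A claim about the mutation needs a gap between the disease and normal variants. How often controls behave this way is poorly established, but his existing files can answer it for these cells.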